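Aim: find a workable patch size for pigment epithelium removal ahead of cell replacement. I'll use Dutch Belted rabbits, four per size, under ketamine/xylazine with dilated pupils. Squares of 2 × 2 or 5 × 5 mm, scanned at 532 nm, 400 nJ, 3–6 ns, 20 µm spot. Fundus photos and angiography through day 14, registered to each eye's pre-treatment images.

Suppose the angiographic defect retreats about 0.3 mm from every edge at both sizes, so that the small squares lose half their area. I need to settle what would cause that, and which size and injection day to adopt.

The first concern is whether the laser also destroys the neural retina. Each pulse delivers about 130 mJ/cm², roughly the range where microbubbles form around melanosomes, and heat travels well under a micrometre during the pulse. Unless the scan overlaps heavily, immediate injury should stay near the pigment epithelium. Retinal destruction is unlikely and would not explain a retreating border.

Fluorescein angiography does not detect cells directly. It shows leakage through a broken barrier and choroidal fluorescence through missing pigment. Without any healing, the bright area could shrink because the choriocapillaris closes or pigmented debris masks it. However, closure should produce poor early filling, especially centrally, and debris should produce dark patches matching the photographs. Neither readily gives a uniform 0.3 mm rim at both sizes, whereas cells advancing from the edge do.

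The more serious uncertainty concerns the centre. Regrowing epithelium is often poorly pigmented, so a covered area can remain bright. Fluorescence that spreads and intensifies in late frames indicates an open barrier, while a fixed outline that fades with the choroid shows only missing pigment. The remaining defect may therefore overstate the space available to a graft.

The likeliest cause is spreading, migration and proliferation of host pigment epithelium from the margins. The same advance reduces a small square from 4 to about 2 mm² and a large one from 25 to about 19 mm², so the different percentage losses are simply geometry. The 5 × 5 mm patch is the better choice, with central injection provisionally on days 2 to 4, ahead of most ingrowth and secondary photoreceptor or capillary loss. Before that day is fixed, histology from a few eyes should confirm that the centre lacks living epithelium and retains Bruch's membrane and photoreceptors.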